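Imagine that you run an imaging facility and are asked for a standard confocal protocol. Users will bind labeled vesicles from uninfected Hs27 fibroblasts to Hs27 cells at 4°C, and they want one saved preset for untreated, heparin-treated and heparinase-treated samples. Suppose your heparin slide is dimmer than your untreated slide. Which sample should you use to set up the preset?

Most of you would pick the untreated slide and make it nice and bright, expecting both treatments to dim it. But these vesicles behave otherwise. The preparations do bind heparin, and heparin does block some attachment. Digest the heparan sulfate from the cells, though, or from the vesicles, and binding goes up about two to two and a half times. Your preset could flatten that increase for every user who loads it.

Now, not every lab sees the same result, so check on your own microscope before saving anything. Give cells an hour at 37°C with 1.2 milliunits/mL of heparinase I and 0.6 of heparinase III, alongside a mock treatment. Immunostain to show that the heparan sulfate has gone. Chill both sets, add 5 × 10^10 vesicles/mL for an hour, wash, fix and image. Repeat this in pairs, always with matching settings.

Tell your users to judge heparan sulfate's role from that comparison, whatever heparin does. Then build the preset around whichever slide is brightest, keeping it unsaturated, with room for signals several times the control as well as below it.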